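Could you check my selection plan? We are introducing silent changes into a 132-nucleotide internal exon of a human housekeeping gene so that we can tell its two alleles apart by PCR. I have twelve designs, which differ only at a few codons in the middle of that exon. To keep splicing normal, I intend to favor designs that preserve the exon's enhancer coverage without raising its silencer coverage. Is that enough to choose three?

Yes, go ahead with that comparison. Exonic coverage can mislead when you compare exons from different loci, because each has its own intronic background. In that case, you would subtract flank coverage from exon coverage and divide by the larger value.

Your changes all lie within one exon, so every design shares the same background, and adjusting for it would reveal nothing new. Calculate the fraction of exonic positions covered by each motif list, compare it with the unedited exon, and take the best three. Confirm inclusion by RT-PCR after editing.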